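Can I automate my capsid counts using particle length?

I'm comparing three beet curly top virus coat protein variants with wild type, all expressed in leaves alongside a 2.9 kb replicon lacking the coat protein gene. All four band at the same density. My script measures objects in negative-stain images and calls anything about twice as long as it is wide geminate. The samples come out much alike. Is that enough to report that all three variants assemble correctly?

No, because your script also accepts doubles, which are two unfused isometric shells. Given genome-length DNA, even a variant incapable of forming the geminate interface can produce many, at normal buoyant density.

Review the picks blind, using wild type to set the standard. A real geminate (G) has a straight seam spanning its full width, while a double (D) has two rounded edges and no such seam. Leaving ambiguous picks separate, compare G/(G + D) and G/(G + D + I), where I counts singles. These criteria aren't formally validated, so check class averages against a known geminate structure.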